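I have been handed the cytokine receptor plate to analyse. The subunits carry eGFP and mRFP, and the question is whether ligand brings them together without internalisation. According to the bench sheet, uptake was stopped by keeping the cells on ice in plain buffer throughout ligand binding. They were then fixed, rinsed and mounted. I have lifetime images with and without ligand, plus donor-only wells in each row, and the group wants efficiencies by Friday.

Could the uptake block have added light? That happens with dynasore, whose fluorescence can survive processing and make eGFP look strongly quenched, even defeating a treatment-matched reference. With that drug I would want blanks first and an acceptor anisotropy check. These cells were simply chilled, which adds nothing fluorescent, so the ordinary analysis applies.

I will fit the decays and calculate E = 1 − τDA/τD, taking τDA from wells with both tags and τD from that row's donor-only wells. Then I will compare efficiencies with and without ligand across replicates.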